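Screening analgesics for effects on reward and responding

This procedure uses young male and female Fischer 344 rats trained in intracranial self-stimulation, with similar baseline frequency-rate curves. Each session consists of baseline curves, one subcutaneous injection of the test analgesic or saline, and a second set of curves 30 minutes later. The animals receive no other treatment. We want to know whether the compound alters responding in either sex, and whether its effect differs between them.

The usual design treats both sexes identically, which can mislead when lactic acid is used to depress responding. Fischer 344 females may need only 1.8% to match males given 5.4%, and the higher concentration may suppress them for at least two weeks. That evidence is limited and other labs' findings vary, so pilot each sex before any acid experiment. This screen involves no acid challenge, so there is no stimulus strength to match, and identical treatment is correct.

1. Require maximal rate and half-maximal frequency (EF50) to stay within 15% of their means over five sessions, which provides a dependable reference.
2. Give both sexes the same mg/kg doses and saline in counterbalanced order, so that dose is independent of sex and test day.
3. Calculate the changes in maximal rate and log EF50, because a drug can alter either.
4. Allow washout and verify the original baseline before retesting to exclude carryover.
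5. Analyze dose, sex and their interaction with repeated measures. Equal dosing makes this direct comparison valid.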